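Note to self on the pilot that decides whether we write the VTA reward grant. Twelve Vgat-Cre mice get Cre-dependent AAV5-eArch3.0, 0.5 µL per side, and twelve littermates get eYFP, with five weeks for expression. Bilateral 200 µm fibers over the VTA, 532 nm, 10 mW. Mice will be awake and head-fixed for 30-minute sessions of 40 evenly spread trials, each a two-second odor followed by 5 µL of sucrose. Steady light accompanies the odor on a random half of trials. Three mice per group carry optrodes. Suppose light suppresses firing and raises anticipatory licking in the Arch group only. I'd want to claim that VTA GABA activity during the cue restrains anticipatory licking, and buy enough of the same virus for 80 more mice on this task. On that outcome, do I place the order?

The light has to be strong enough to silence cells without disturbing the tissue. At 10 mW through a 200 µm fiber, some local warming is plausible, and the mice may see the light. But the eYFP littermates get the same heat and flash, and on this outcome neither their firing nor their licking changes. The optrodes also answer the opposite worry, that I delivered too little.

Duration could matter more, because eYFP doesn't control for proton pumping. Driving Arch for minutes can shift pH and increase spontaneous release from terminals, so fewer spikes might not mean less GABA. My exposure, though, is twenty pulses of two seconds, or 40 seconds in 30 minutes, with trials 45 seconds apart. That covers the cue while leaving ample recovery time, so I have little reason to suspect a reversed effect on release.

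Even brief inhibition can end in rebound firing. Here the light ends with the odor, so rebound would come after the anticipatory licks on that trial. Could it, or disinhibited dopamine, alter later trials? A general carryover would reach lit and unlit trials alike, since they are randomly interleaved. Learning specific to lit trials remains possible, but I'm not claiming that the effect bypasses dopamine or learning, or that it is motivational rather than motor. Those are questions for the grant.

Too little virus would miss much of the VTA, while too much would reach neighboring GABA cells. Half a microliter and five weeks are ordinary choices, and fibers over the VTA further limit which cells are affected. Toxicity from expression would not readily explain a difference between interleaved trials. Likewise, the sucrose could have left licking at floor or ceiling, but an observed increase shows there was room to move.

I'm confident that this outcome would support the claim as worded, and the next 80 mice will use the same virus on the same task. I place the order.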